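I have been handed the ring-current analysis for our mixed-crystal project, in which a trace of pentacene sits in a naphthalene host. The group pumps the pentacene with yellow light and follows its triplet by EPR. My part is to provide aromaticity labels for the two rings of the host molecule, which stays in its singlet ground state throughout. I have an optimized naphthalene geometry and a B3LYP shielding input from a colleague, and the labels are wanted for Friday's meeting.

The standard route is to read NICS from B3LYP, and its weakness appears when the unrestricted version is applied to a small acene's lowest triplet. Values then run some 10–30 ppm more positive than full π-space CASSCF, however clean ⟨S²⟩ looks. For such a state, I would want CASSCF-GIAO, or UHF as a second opinion that tends to miss in the other direction.

Is my molecule in that state? The triplet here belongs to the guest. The naphthalene I have to describe remains a closed-shell ground-state molecule, so I have no reason to add either calculation.

I will run restricted B3LYP-GIAO with the molecule in the xy plane and a probe 1 Å over each ring center. Negating σzz gives me NICS(1)zz. The two rings are equivalent by symmetry, so their values should match, which checks my probe placement. If they are clearly negative, in the neighborhood of benzene's −27 ppm, I will label both aromatic and note that the numbers refer to an isolated ground-state host molecule.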